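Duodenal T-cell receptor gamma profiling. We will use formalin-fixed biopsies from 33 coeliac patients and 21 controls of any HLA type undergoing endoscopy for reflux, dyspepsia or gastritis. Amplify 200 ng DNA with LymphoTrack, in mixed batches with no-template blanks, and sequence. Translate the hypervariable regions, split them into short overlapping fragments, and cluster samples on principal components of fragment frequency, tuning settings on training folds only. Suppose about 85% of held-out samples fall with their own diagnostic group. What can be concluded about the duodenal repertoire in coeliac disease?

The duodenal T-cell receptor gamma repertoire differs between coeliac patients and these controls, and the difference is shared across patients well enough to classify most unseen samples.

An accuracy of 85% is about 46 of 54, with a rough 95% interval of 73–93%. That is comfortably above the 61% obtained by calling everyone coeliac. Settings were tuned on training folds only, so the figure is not the product of picking a lucky fit. Mixed batches prevent run effects from tracking diagnosis, and the blanks check for contaminating amplicons.

The groups will differ in HLA type, since nearly all coeliac patients carry DQ2 or DQ8, compared with roughly 40% of unselected people. For this to explain the separation, HLA type would have to shape the gamma repertoire strongly in the absence of disease. There is little route for it to do so. Gamma-delta T cells generally recognise their ligands without peptide presentation by HLA-DQ. A DNA assay also picks up gamma rearrangements carried by alpha-beta T cells, but those cells are selected through their alpha-beta receptors, so their gamma sequences are passengers and should not acquire shared HLA-specific motifs. Coeliac disease, by contrast, markedly expands intraepithelial gamma-delta cells and changes their composition, which directly alters the sequences being counted. The lack of HLA matching is therefore very unlikely to account for the result.

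Fragment frequencies summarise which gene segments and junctional motifs are present and how abundant their clones are. The result can be recorded as a coeliac-associated change in that composition, detectable in routine fixed biopsies and sufficient to assign about 85% of held-out samples correctly in this cohort.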